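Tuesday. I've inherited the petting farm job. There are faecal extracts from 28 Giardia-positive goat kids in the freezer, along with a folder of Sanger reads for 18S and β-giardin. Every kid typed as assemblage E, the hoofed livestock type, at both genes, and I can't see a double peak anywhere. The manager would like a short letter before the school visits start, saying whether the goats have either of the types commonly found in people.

I can certainly write that E is present. But what would I see if a kid also had B? If both primer pairs copied E more readily, I'd get these same tidy reads. In pets, 18S and β-giardin often overlook B together, so their agreement can't clear the goats. All 28 are undetermined today.

That pattern rests on small numbers of cats and dogs, and I don't know how it carries over to E. I'll mix known A and B DNA separately into E, at equal and minority shares, and see which assays recover them.

Then I'll put every extract through glutamate dehydrogenase PCR and sequencing, adding assemblage-specific PCRs for any gaps the mixtures expose. One dependable A or B result makes a kid positive, however many genes say E. I'll repeat unexpected finds from fresh extracts. A failed reaction leaves the question open, and I'll write "none detected" only when tests that can uncover both A and B have worked on that sample.

The letter will give a minimum number of carriers and the number unresolved. It should also explain that carriage doesn't prove transmission to visitors.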